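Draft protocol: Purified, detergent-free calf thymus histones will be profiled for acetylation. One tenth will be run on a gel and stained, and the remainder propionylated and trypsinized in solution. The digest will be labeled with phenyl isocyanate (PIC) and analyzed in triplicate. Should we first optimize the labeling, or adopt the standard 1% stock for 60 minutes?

Comments: Borrowed conditions can fail when a sample's history differs from the one they were developed for, so the gel catches the eye. Peptides extracted from gels label incompletely with this recipe, possibly because carryover consumes PIC. They call for 5% stock and 90 minutes, since extra time alone cannot be relied on.

That requires the peptides to have been in the gel, however. Your stained portion goes no further, and the digest is just the clean material that the standard recipe serves. Adopt it.

1. Buffer 10 µl of digest at pH 8.5.
2. In a fume hood, add 3 µl of fresh 1% PIC.
3. Incubate for 60 minutes at 37 °C, acidify, and desalt.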